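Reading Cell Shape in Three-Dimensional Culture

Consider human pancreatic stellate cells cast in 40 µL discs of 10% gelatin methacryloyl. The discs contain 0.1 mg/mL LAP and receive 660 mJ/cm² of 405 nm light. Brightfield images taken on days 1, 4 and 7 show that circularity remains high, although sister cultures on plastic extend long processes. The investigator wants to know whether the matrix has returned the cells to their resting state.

Such images can arise when curing fatally injures cells, which then never spread. LAP and light, each tolerated alone, can kill together even at these modest doses, probably through radicals. Shape therefore cannot establish quiescence, and live/dead staining must come first.

To reduce the injury, incubate the cells in medium with 5 mM N-acetylcysteine for two hours at 37 °C immediately before harvesting. Rinse three times with PBS, since leftover antioxidant can impede gelation, and embed promptly. Some cells will still die, but survivors should form star-shaped networks within a week.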